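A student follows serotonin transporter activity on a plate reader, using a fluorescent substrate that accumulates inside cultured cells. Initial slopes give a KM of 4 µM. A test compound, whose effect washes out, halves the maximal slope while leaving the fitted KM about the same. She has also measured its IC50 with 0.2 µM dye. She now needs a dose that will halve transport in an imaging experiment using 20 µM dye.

**Can she reuse her IC50?**

She should not assume so. Shallow, inhibited slopes give imprecise KM estimates that can conceal a real decrease. If dye transport builds up inward-facing carriers and her compound favors them, its IC50 could be roughly threefold lower during imaging. A dose meant to block half of transport would then block about three quarters.

**What should her next plate contain?**

It should carry complete inhibitor dilution series at 0.2, 4 and 20 µM dye. She should retain her original preincubation, fit only the linear part of each trace, and take the imaging dose from the 20 µM curve.

**How does that plate reveal the mechanism?**

She divides the IC50 at 0.2 µM by that at 20 µM and calculates a confidence interval. A ratio tightly around 1 supports pure noncompetitive inhibition, whereas about 0.2 indicates competitive and about 20 uncompetitive inhibition. A ratio near 3 suggests mixed binding. Evidence for the size of such shifts is limited, and dye may cycle differently from serotonin, so each substrate needs its own check.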